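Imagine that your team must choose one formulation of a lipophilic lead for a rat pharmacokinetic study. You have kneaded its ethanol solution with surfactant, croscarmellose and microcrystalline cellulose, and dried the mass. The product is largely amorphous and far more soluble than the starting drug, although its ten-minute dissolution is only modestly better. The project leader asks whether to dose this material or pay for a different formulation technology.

A quick verdict could discard a useful formulation whose only fault is its mixing order. Notice that the cellulose was there while the ethanol evaporated. That can make release slower or faster than from a simple dry mixture, and being soluble and amorphous offers no assurance of speed.

So, before booking animals, remake it. Knead the drug and surfactant solution into the croscarmellose by itself, typically about 2.5 parts per part of drug. Give it a day at 40 °C, sieve it, and only then blend in the cellulose. Now compare three dissolution curves: this powder, a dry blend, and the same composition dried all together, using the same granule sieve cut. Choose your candidate from those curves.

How much might you gain? For ezetimibe, think of roughly twice the early release, which extra surfactant cannot deliver. But that is one drug, and other laboratories get differing results, which is why you run the comparison. Also, plan the rat study for a smaller benefit. Peak concentration may rise noticeably while total exposure changes little.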